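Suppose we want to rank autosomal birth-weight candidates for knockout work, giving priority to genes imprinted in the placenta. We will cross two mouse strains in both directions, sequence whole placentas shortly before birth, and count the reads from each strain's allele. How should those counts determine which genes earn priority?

Define bias as one strain's allele fraction when maternally inherited minus that when paternally inherited. If the mother supplies a share m of a gene's transcripts and fetal bias is b, we observe m + (1 − m)b. An unimprinted gene therefore scores m.

Correction approximates m as the contaminating fraction times the gene's bulk maternal-to-fetal expression ratio. Any underestimate remains, indistinguishable from b. Strong bias does survive in some genes expressed by maternal cells near invasive trophoblast, and these counts cannot establish its source. We therefore list novel maternal candidates as unresolved and withhold priority until fetal transcripts confirm the bias.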